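A sample keeps reacting for as long as it has the means, whether or not we consider the experiment finished. Take a chemist growing crystals from wet ethanol. Over several weeks, a trifluoromethyl group, ordinarily very durable, can turn into a carboxylic acid. We don't know how often, but the crystal is then a different compound.

Or take an anatomist soaking thawed human brain in metal salts to reveal its neurons. In a warm bath, the tissue digests itself, probably before the salts penetrate, and far fewer neurons appear. Both people end up examining what the delay has left them.

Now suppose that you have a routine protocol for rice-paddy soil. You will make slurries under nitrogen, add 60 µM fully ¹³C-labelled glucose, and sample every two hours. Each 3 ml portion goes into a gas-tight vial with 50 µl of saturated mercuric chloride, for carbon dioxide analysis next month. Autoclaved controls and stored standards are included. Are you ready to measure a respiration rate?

Think about what shares that vial for a month. Glucose, like the chemist's compound, can become something else. The microbes, like the brain's enzymes, can keep working in a bath that looks thoroughly lethal. This very dose sometimes fails in seagrass sediment, so we should suspect it in paddy soil. Extra ¹³CO₂ in early vials would lower your rate, and in late vials would raise it. Your controls and standards contain nothing alive, so they can't warn you.

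The anatomist's answer is an ice bath. Chilling is sensible for you too, but you need verification. So add one step before you run. At every sampling, beginning at zero, put an unpoisoned 2 ml straight into a −20 °C freezer. Measure how much labelled glucose has gone, and multiply by its six carbons. If the matching vial holds more excess ¹³C than that, beyond measurement error, report it and leave it out of the fit.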